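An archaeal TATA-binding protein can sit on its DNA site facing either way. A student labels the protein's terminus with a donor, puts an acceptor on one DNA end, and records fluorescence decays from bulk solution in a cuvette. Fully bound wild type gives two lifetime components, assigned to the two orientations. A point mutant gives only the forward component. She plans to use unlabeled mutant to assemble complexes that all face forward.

**Question 1. Do the decays show that her complexes will all face forward?**

No. They describe the mutation combined with dyes. A terminal dye can clash in the backward orientation only, so that a slight additional penalty from the mutation hides that component. Wild type retaining both components does not exclude this, and collecting more photons cannot remove the bias. Backward binding could even dominate without labels.

**Question 2. Which experiment would decide the matter?**

She should examine labeled and unlabeled mutant complexes with one independent readout, such as DNA footprinting, provided she validates that it distinguishes and quantifies the orientations. Both forms of wild type are useful additions. They cannot replace the mutant samples, because the dye's effect may change with the mutation.

**Question 3. What should she calculate and report?**

She should turn each backward fraction f into odds, f/(1−f). Dividing labeled mutant odds by unlabeled mutant odds isolates the labeling effect. Dividing unlabeled mutant odds by unlabeled wild-type odds isolates the mutation. The fraction to report for her assemblies is that of the unlabeled mutant.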